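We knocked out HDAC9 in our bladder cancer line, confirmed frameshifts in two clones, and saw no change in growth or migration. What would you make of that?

Most likely HDAC9 isn't needed for growth or migration in this line under these conditions. That's plausible, since few cancer lines depend on it in culture, but I'd check these before calling it a true negative:

- The parental line may barely express it. Look at your qPCR or DepMap expression data first, because if it's low, the knockout tells you little and you need a line with higher expression.
- Some protein may survive. HDAC9 has alternative starts and many isoforms, including MITR, which lacks the catalytic domain but still represses transcription. Confirm that every allele is disrupted in a shared exon, sequence the cDNA for exon skipping, and blot with a validated antibody. If a product remains, recut with two guides.
- HDAC4, HDAC5 or HDAC7 may cover for it, and clones have had weeks to adapt. Try acute HDAC9 depletion in the parental cells, then paralogue knockdown in both parental and knockout cells. The class IIa inhibitor TMP269 is a useful comparison, though it won't remove scaffolding functions.
- Full serum on plastic can hide modest effects. Try low serum, colony formation or Matrigel invasion, comparing against several control clones.

If it's well expressed, the protein is gone and acute depletion also does nothing, I'd accept the result, ideally confirm it in a second line, and move on.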